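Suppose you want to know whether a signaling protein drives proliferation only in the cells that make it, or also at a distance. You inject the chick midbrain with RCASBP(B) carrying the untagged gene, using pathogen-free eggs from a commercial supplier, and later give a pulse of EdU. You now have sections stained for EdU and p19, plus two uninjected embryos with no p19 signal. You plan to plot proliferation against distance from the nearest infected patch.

Draw those patches from the subgroup B envelope before you measure any distances. Use a B-specific antiserum that you have validated on infected and uninjected tissue, or an in situ probe for the subgroup-specific parts of gp85. Why? Even certified embryos commonly express p19 from endogenous subgroup E proviruses, in clusters that pass for infection. This varies from egg to egg, so your two controls settle nothing. Every false patch puts a source on your map where none exists, which corrupts the distances and can hide a real effect. Then confirm separately that infected patches express your gene.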